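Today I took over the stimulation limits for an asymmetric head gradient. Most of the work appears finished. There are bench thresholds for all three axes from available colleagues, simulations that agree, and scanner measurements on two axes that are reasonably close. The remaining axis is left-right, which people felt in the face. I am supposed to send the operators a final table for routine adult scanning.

Signing off now could put the left-right limit far too high, because the facial axis can fall much further in the scanner than the others. Older volunteers and footward placement both inflate its threshold, the latter by around 20 mT/m per centimeter. That figure reflects just one coil, so I will check at 2 and 4 cm out.

I will measure left-right first sensation in the scanner at several rise times, using 20–30 age-representative adults, the actual RF coil, and localizer-confirmed head positions. My table will assume young adults at the deepest insertion.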